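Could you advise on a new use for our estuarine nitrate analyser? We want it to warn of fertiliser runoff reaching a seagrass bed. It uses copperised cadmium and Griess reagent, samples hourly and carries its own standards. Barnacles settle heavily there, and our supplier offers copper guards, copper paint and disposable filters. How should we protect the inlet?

Two of those work by shedding material into the water you will analyse. Extra substances can stifle a detection reaction while separately supplied standards behave perfectly. Sheep swab extracts, for instance, can inhibit PCR enough to make infected animals test negative. Your inhibitor would be copper, probably as Cu(I) destroying the dye's diazonium intermediate, and runoff could pass without an alarm.

Copper intakes can depress readings by 20–90%, and no safe guard spacing is known. Use disposable 0.45 µm polyethersulfone filters in an unpainted plastic holder and guard, establishing the replacement interval on site. Verify against bottles taken away from the inlet across the tide, since the bias appears in estuarine water but spares clean standards.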